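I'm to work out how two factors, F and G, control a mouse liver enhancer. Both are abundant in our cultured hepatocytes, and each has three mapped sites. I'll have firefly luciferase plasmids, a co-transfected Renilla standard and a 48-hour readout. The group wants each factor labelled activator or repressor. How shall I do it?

Uneven transfection is covered by the Renilla standard. What bothers me is labelling parts separately when they work side by side. Take one away and its neighbour may behave differently. Infected mice can fare worse lacking one T-cell subset than lacking two, possibly because the remaining subset goes unchecked.

If mutating F's sites kills the signal, I could be seeing G let loose, and I'd wrongly write "activator". That happens in a fly enhancer, so it's worth checking in liver.

Essential sites may just block a repressor, whose own sites seem inert or weakly activating. I'll order the wild type, both singles and the double, and transfect them together. If losing G's sites does little alone but restores the F mutant, I'll infer counter-repression. If nothing returns, F stays a plausible activator. Neither gets a label until I've read the double.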